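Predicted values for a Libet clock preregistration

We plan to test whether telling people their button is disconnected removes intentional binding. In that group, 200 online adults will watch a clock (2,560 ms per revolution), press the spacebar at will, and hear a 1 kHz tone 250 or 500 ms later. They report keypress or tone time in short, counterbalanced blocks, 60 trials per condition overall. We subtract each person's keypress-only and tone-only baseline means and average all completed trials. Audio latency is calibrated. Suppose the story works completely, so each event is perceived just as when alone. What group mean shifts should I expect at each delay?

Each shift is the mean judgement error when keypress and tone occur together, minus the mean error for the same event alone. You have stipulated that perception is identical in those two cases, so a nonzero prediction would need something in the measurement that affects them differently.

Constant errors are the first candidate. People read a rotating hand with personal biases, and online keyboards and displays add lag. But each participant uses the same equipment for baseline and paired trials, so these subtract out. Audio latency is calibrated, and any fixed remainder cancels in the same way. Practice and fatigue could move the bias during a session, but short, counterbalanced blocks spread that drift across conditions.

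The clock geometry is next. Both delays lie well inside the 1,280 ms half revolution, so wrapping is harmless. But paired trials offer two clock positions to remember, so what happens if someone gives the wrong one? With short blocks and no supervision, occasional mix-ups are likely. A mistaken keypress report is late by the whole delay, and a mistaken tone report is equally early. Single-event baselines cannot contain this error, so subtraction leaves it in, and you average every trial.

Each mean should therefore move toward the other event by roughly the error rate times the delay, mimicking binding. At an illustrative 4%, expect keypress and tone shifts of +10 and −10 ms at 250 ms, and +20 and −20 ms at 500 ms. I would preregister small inward shifts that double with delay, leaving the size uncertain because your error rate is unknown.

Means alone could wrongly suggest that your story failed. Plan to fit each person's trial-level reports with a mixture allowing reports at the other event's time, and compare it with no-shift and causal-inference binding models before calling any shift perceptual.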